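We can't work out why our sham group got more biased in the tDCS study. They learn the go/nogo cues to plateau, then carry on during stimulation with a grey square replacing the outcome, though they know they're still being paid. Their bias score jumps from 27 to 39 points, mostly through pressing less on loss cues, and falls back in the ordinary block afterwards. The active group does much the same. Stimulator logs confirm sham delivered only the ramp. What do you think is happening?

The grey square is my best bet, since the extra bias comes and goes with it in both groups. Loss cues still discourage pressing, but nothing now confirms successful avoidance or corrects missed presses. Knowing they're paid doesn't replace that feedback. They may feel less control and respond more reflexively, or simply become cautious while go-to-win stays near ceiling. The score alone can't tell you which.

1. Plot all four conditions. Check that go-to-avoid accuracy falls while nogo-to-avoid holds or improves, as this predicts.
2. Check whether the square resembles your neutral outcome, which would make withholding look safe. If so, use a distinct "outcome hidden" symbol.
3. Pilot counterbalanced visible and hidden outcome blocks without electrodes. If the jump disappears, suspect stimulation-related apprehension and add a familiarisation ramp.

Your active versus sham comparison of change scores still stands, but describes performance without feedback. Next time, keep outcomes visible throughout, or include a grey-square baseline.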